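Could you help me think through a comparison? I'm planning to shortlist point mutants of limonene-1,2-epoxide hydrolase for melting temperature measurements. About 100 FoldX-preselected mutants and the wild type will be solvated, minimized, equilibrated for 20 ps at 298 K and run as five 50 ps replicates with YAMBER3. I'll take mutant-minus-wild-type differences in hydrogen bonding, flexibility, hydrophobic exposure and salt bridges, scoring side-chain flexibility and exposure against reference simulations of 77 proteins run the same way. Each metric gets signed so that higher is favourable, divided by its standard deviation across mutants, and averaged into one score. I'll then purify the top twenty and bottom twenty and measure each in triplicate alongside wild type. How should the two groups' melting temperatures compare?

The signal begins as a local structural change caused by each mutation. Runs of 50 ps leave out unfolding and slow rearrangements, but they can reveal lost hydrogen bonds, exposed hydrophobic groups and loosened side chains. Because all mutants share the same starting structure and protocol, much of the systematic error cancels. The missing physics would have to swamp these local effects to erase the ranking, and it is more likely just to add scatter. Averaging the scaled metrics dilutes any single strong defect, but preserves its direction.

At purification, the least stable mutants may be lost as insoluble protein. These should fall mainly in the bottom group, narrowing the measured gap. FoldX preselection should keep such losses modest, although it also narrows the stability range. Failures should be recorded by group.

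The top twenty should therefore have a higher average melting temperature than the bottom twenty, by roughly one to a few degrees, and include more mutants that beat wild type. The groups will probably overlap substantially, with some neutral or destabilizing mutants at the top and a few stabilizing ones at the bottom. The score should enrich the shortlist without predicting individual melting temperatures.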